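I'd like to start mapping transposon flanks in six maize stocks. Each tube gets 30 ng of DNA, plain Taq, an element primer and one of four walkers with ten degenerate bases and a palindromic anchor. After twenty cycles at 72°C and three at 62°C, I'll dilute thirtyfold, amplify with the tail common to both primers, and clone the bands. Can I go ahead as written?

Many people would ask whether the polymerase will chew back the anchor, but plain Taq has no proofreading activity.

More relevant is that your final amplification accepts anything with the right ends, so selection has to happen while those ends are being attached. An inefficient attachment can itself be selective, because molecules needing it at both ends lag far behind those needing it at one.

Your walker probably acts as just such a filter. Strands accumulated from the element primer lack only one tail, while ordinary genomic DNA lacks both. Judging by the sheer number of walker sites in maize, you might expect mostly junk and redesign a sound experiment.

So yes, run it, and expect discrete bands to be genuine flanks without nesting. Just add two first-round controls, element primer only and walker only, for each stock, and reamplify them with the rest. They should show no more than faint smears. The setting to guard is those three cycles at 62°C. Don't push them beyond five to brighten a weak lane, and reduce them to one or two if the walker control shows bands or heavy smearing.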